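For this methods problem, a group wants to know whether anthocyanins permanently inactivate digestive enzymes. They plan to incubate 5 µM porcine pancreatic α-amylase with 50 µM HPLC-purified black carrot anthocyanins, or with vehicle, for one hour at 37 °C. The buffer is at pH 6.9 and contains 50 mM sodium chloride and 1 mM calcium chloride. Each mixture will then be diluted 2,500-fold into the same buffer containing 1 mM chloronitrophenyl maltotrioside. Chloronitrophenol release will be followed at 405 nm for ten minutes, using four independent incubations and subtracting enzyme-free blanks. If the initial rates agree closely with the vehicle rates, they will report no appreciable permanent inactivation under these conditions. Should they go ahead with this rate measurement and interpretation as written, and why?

The dilution leaves 5 µM ÷ 2,500 = 2 nM enzyme and 50 µM ÷ 2,500 = 20 nM anthocyanin. Permanent damage would survive this step, whereas ordinary reversible inhibition should largely disappear. What matters is whether the rates could agree despite real inactivation.

Residual anthocyanin, or a slowly dissociating complex, could still inhibit the treated enzyme. However, that would lower its rate, complicating a finding of inhibition without creating false agreement. Pigment colour also distinguishes treated from vehicle samples, but absorbance at 20 nM is negligible, a constant offset does not alter a slope, and the blanks remove nonenzymatic drift.

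Too little compound could leave most of the enzyme untouched, but 50 µM against 5 µM is a tenfold excess. Anthocyanins do change form and can degrade near neutral pH, although the acylated pigments of black carrot are comparatively stable. Such changes are part of the exposure being tested, and the claim is confined to those conditions.

Decay of the vehicle control could conceal a loss in the treated sample. However, micromolar amylase at pH 6.9 with calcium and chloride should be stable for an hour, and dilution into the same buffer preserves both ions.

The readout could also hide a loss if it stopped responding to enzyme concentration. With 1 mM substrate and 2 nM enzyme, initial rates should be proportional to active enzyme, and chloronitrophenol is released directly, with no coupling enzyme to become limiting. A small substrate does not test binding to starch granules, but it does test whether the catalytic site still works, which is the relevant meaning of inactivation. Four independent incubations will show how close the agreement really is.

The group should go ahead as written. Closely matching initial rates would support, with high confidence, no appreciable permanent inactivation of this amylase under these conditions.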